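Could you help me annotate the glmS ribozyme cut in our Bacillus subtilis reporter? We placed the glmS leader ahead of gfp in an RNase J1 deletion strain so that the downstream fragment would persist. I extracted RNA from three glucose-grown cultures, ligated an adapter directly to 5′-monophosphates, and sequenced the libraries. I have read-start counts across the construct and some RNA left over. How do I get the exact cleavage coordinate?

Most people would put the cut immediately before the tallest peak, but here that would land two nucleotides too far downstream. The ribozyme leaves a 5′-hydroxyl, which your adapter cannot join. In cells lacking RNase J1, an unidentified activity removes two nucleotides and exposes a monophosphate. If +1 is the first nucleotide after the cut, expect almost nothing there and a clear peak at +3.

First, divide each count by the 90% winsorized mean of the downstream 50 nt, skipping the nearest two. Keep positions with ratios above 7.5 and more than 10 reads per million coding-sequence reads. Inspect neighbors before merging, since trimming can repeat. If the first peak is at transcript position p, provisionally assign +1 to p − 2.

Next, treat some leftover RNA with T4 polynucleotide kinase and ATP before ligation, which should recover +1. End-enriched sequencing with cDNA circularization also works.

For confirmation, map dephosphorylated 3′ ends in a strain lacking the four known 3′ exonucleases. The upstream fragment should end immediately before your corrected +1.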